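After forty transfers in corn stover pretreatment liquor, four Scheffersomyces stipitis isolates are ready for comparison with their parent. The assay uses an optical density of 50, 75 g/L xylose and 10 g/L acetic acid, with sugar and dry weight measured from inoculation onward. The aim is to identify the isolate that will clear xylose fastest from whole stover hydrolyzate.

Define q as xylose concentration consumed divided by time and mean biomass concentration. Xylose-grown cells arrive induced and show capacity C. Glucose-grown cells must switch under acid stress and show sC, where s = q(glucose-grown)/q(xylose-grown).

An isolate's glucose-grown advantage is therefore (C/C_parent) × (s/s_parent). Better switching can outweigh lower capacity, but xylose preculture reveals only the first factor.

Measure every strain after both precultures, harvested with sugar remaining, since reversal is possible but not well established. If rankings conflict, follow the glucose-grown one, because cells in whole hydrolyzate use glucose first.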